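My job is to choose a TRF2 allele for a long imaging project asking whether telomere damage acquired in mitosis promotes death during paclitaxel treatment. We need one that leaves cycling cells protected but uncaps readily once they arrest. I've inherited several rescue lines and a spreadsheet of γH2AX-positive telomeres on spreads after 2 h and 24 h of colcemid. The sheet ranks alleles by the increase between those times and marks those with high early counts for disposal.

Each number in this sheet combines damage carried into mitosis with damage added before harvest. The ranking assumes that nothing is added by 2 h, since deprotection usually needs roughly four. Yet changing one TRF2 residue can apparently shorten the wait. An allele that does so would start high and might rise little afterward, so we could be discarding our best candidate.

I'll keep every line and stain untreated interphase cells from each. First I need to see that knockdown raises nuclear foci and that wild-type rescue lowers them. Then I'll calculate mutant minus wild-type rescue per replicate, separately for nuclei, early spreads and late spreads, because nuclear and spread counts aren't interchangeable.

An interphase excess disqualifies an allele, since prior damage would confound the death measurements. Quiet nuclei with raised 2 h counts indicate the accelerated mitotic deprotection we want. An allele raised only at 24 h would make a useful slower comparator.

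Fixed, unstaged nuclei could hide a late-G2 problem, so I'll check the finalist with G2 scoring and shorter arrests before booking the microscope.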